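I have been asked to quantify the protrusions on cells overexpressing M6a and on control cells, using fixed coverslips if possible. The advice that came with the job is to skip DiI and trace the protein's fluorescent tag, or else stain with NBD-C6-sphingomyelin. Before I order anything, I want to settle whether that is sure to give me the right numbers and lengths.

Does the tag show tubule that DiI misses? Yes. In fixed M6a cells, DiI-C18 labels only part of what the tag reveals. Staining my controls identically won't repair that, since the induced structures are the ones at risk of being undercounted.

Does NBD-C6-sphingomyelin reach the ends? Yes, it fills these tubules more completely, tips included. It isn't strongly concentrated in them, though, and whether it yields accurate counts and lengths has yet to be established. That makes the tag my first choice.

Will every tubule survive fixation? I can't assume so. M6a tubules are there afterwards, but fixation shortens or removes protrusions in some cells. A lost protrusion would be absent from both tag and dye images, so their agreement wouldn't expose the loss.

I therefore need a membrane control that carries a similar tag and induces no tubules, with expression and surface delivery matched to M6a. I'll count protrusions longer than 5 µm and record their lengths.

First I'll image the tag in about 5–10 live cells from each group, exposing for the thin protrusions. A few consecutive frames and some repeat tracings will tell me how much the values vary anyway. Then I'll fix and find the same cells again.

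If a shared stain is wanted, I'll use red constructs, fix in 4% paraformaldehyde for 30–60 minutes, and apply 5 µM NBD-C6-sphingomyelin in PBS for 1–3 hours at room temperature before re-imaging. I'll trace the channels independently and abandon the dye if it misses tagged protrusions or tips. Any M6a antibody goes on after fixation, because one is known to collapse live tubules in tens of seconds.

A fall in tag counts or lengths beyond my measured variation, in either group, sends both groups to fast, gentle live imaging. Otherwise I'll use fixed coverslips. I'm ordering the red-tagged pair and booking the pilot.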